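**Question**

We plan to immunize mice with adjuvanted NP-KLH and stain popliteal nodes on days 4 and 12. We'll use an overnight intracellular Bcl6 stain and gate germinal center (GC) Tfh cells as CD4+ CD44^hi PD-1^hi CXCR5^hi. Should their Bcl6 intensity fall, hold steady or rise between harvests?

**Best answer**

You're giving one name to whatever meets a marker rule at two different stages. Markers often cover additional populations early in development. In hatchling flatworms, the germ cell marker nanos also labels cells that are probably somatic. Your day 4 gate may similarly contain cells that aren't GC-Tfh, making you underestimate that population's Bcl6.

I'd suspect a rise. After influenza infection, high-gate cells can appear ahead of GCs with only intermediate Bcl6, and the gate becomes much brighter as GCs mature. Results elsewhere are mixed, so pilot your immunization. Compare mean Bcl6 intensity in naive, intermediate PD-1+ CXCR5+ and high-gate cells, and assess GCs by B cell counts and imaging. Say "GC-Tfh" only where GCs exist and the high gate clearly outshines the intermediate one.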